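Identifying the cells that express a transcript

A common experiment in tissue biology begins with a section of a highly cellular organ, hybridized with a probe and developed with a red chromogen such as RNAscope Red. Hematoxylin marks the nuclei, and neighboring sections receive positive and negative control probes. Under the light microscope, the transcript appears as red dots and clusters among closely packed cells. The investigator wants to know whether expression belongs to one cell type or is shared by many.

The essential step is to image the same slide in fluorescence before declaring any cell negative. In brightfield, dark nuclei obscure dots in small cells with scant cytoplasm, whereas large, strong expressers remain conspicuous. Expression therefore looks too restricted. The red product fluoresces, revealing hidden dots without further staining.

1. Record each field in brightfield for morphology.

2. Record it again through a TRITC/Cy3 filter. A widefield microscope is adequate, although confocal imaging may help with overlapping cells. Expose for weak dots, adding a shorter exposure if bright cells saturate.

3. Photograph the negative-probe section at identical settings. Red cells and bone autofluoresce, so distrust signal that is diffuse or also visible in the green channel.

4. Superimpose the images. Draw cell boundaries from brightfield and count dots from fluorescence, leaving dots on shared borders unassigned.

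5. Choose intensity, size and dots-per-cell thresholds that, for example, fewer than 1% of negative-control cells pass. Record "not detected" only for cells below threshold in fluorescence, and only if the positive probe confirms preserved RNA.

6. Score the same cells in both modes. For each cell class, calculate the missed fraction by dividing the cells positive only in fluorescence by all cells positive in fluorescence. Check that modest threshold changes leave your conclusions intact.

7. Present paired images with controls. Report percent positive separately from signal strength, since the brightest population need not be the only source. Enzymatic amplification makes brightness only a rough measure of abundance.

Evidence for masking is qualitative and limited to marrow, and the overlay and thresholds are unvalidated precautions, so use step 6 to measure the undercount locally. Brightfield may suffice for large, well-separated cells. The procedure does not work with nonfluorescent chromogens such as DAB, and naming lineages usually requires markers.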